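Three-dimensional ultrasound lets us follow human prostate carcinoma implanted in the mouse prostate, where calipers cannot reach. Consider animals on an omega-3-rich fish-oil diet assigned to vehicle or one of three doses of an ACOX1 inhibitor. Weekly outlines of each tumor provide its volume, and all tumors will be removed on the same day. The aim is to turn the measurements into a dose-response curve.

Measure the living cancer fraction across whole sections before fitting any curve. The reason follows from what an ultrasound outline encloses:

V = C + N + S + F.

Here C is viable cancer, N necrosis, S stroma and F free fluid. Under fish oil and ACOX1 inhibition, C can fall while other terms apparently compensate. Even a perfectly measured V can therefore stay flat.

Bisecting and draining approximately removes F. At roughly constant density, drained weight W is proportional to C + N + S.

Representative area fractions estimate volume fractions. On at least three evenly spaced complete sections, scored blind, divide the area of non-necrotic, pan-keratin-positive cancer cells with intact nuclei by tumor tissue area. Exclude host glands, tears and cavities. This gives

f ≈ C / (C + N + S).

Thus f × W is approximately proportional to C. Selecting intact fields inflates f and breaks the derivation.

Fit this burden against dose, using one value per mouse, and report f and W. The size of the volume bias is unestablished, so check whether fluid, necrosis or stroma rises with dose.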